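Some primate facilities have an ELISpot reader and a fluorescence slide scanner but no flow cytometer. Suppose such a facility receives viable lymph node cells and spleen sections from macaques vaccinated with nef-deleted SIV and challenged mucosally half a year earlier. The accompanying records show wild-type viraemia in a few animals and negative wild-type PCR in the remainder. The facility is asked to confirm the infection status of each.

Use both instruments to search for traces of Nef before calling any animal uninfected. A contained infection can become invisible to PCR yet leave protein or T cell memory, and only the challenge strain supplies full-length Nef.

Plate node cells in replicate IFN-γ ELISpot wells with Nef peptides that the vaccine cannot express. Subtract mean spots in medium-only wells and express the difference per million cells. Set the threshold using unchallenged vaccinees, since a cytometry cutoff does not transfer directly. Label spleen with an antibody specific for wild-type Nef, and compare coded scans with uninfected, vaccine-only and challenge-only sections. A blank scan never excuses skipping the ELISpot.

Return three main groups: overt superinfection, probable controlled or cleared infection, and no evidence of infection. The middle group holds aviraemic animals with any reproducible trace. Mark otherwise negative animals with failed or equivocal tests as indeterminate.

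Error rates are unestablished, so repeat positives and verify that the vaccine deletion remains intact. These readings demonstrate neither active replication nor sterilising immunity.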